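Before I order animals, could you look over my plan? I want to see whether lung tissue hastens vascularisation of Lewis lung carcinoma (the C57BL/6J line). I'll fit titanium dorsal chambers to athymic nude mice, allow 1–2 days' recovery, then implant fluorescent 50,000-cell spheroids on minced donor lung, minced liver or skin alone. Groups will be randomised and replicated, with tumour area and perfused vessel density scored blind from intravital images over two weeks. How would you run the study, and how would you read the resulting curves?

The two readouts respond to different things: tumour area follows the fluorescent cells, while perfused density counts any vessel carrying blood in the scored region. Minced tissue contains vessels that can reconnect to the host, so a graft could become perfused without supplying the tumour. This would matter if the whole bed were scored, but much less when counting is confined to vessels running among fluorescent tumour cells. Donor vessels that do supply the tumour are part of the effect being tested, and liver controls for adding vascular tissue in general.

Nude hosts lack mature T cells, so absolute growth may differ from that in C57BL/6J mice. To reverse the comparison, however, T cells would need a strong, tissue-specific effect on early vessel ingrowth. That is unlikely over this interval. Nude mice vascularise tumours well, all groups share the host, and rejection of donor tissue or labelled cells is reduced.

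The plan can go ahead. Use equal amounts of fresh C57BL/6J donor tissue, keep recovery time consistent, and exclude inflamed chambers before randomisation. Image on day 1 and every one to two days thereafter, confirming flow with an intravascular tracer. A few graft-only chambers would show background reperfusion.

Compare time to first intratumoural perfusion and the early rise in density, since plateaus may converge. Lung leading both liver and skin supports a lung-specific advantage, especially if perfusion precedes faster growth. Both grafts leading skin equally indicates a general tissue effect, while overlapping curves indicate no detectable hastening. Greater area alone shows growth without establishing faster vascularisation.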